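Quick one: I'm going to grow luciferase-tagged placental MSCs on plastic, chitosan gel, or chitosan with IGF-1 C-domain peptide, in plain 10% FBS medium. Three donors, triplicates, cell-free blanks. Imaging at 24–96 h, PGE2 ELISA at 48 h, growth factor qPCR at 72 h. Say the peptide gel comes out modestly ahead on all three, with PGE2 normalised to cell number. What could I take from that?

One thing I'd consider is whether the gel changes what the cells are. MSCs can round up or cluster on chitosan, which can itself raise PGE2 and shift growth factor expression. But wholesale differentiation within four days in ordinary serum medium is unlikely, and both gels share the chitosan. A change in secretory state is part of the effect you're measuring. If the peptide improves attachment, that could be how it works.

The gel could also affect the readouts by scattering light or holding back PGE2. To explain your result, the two similar gels would have to differ enough to bias both assays, and that still wouldn't explain the qPCR. Your blanks cover background, and normalising PGE2 deals with simply having more cells.

So, if the direction holds across donors, you can conclude that adding the peptide modestly improves viable cell signal, PGE2 output per cell and expression of the measured growth factor genes in culture. Peptide gel versus plain chitosan is the comparison that supports this, since plastic also differs in stiffness and adhesion. I'd stop short of claiming IGF-1 receptor signalling, increased growth factor secretion or benefit in vivo, and imaging alone won't separate proliferation from survival.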